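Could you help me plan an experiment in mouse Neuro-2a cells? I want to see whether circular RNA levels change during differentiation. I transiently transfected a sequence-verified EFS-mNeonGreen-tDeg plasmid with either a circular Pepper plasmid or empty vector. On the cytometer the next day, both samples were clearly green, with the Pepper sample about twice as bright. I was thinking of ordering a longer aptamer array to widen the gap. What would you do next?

Hold off on the array, because extra aptamers cannot darken cells that contain none. Your control suggests that reporter is being made faster than it is cleared. EFS can do this in transient HEK293T work, where twofold activation is a reasonable expectation, while UbC offers around tenfold and miniCMV around sixfold. Overloaded degradation is an inferred explanation, and your neuronal line needs its own comparison.

First, move the reporter under UbC and miniCMV. Run both beside EFS, with and without Pepper, at matched aptamer expression and on the differentiation days you care about. Reducing the EFS plasmid dose might help, but test that too.

Next, divide each Pepper-positive mean by its Pepper-free mean, noting whether you subtracted autofluorescence, which increases the quotient. Take the best ratio that leaves controls almost dark and positives easy to detect. The weakest promoter may cost too much signal.

If background persists, compare reporter transcripts by qRT-PCR and run an untagged reporter under the same promoter. A functioning degron should remove roughly nine-tenths of the fluorescence, with partial recovery under MG132.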